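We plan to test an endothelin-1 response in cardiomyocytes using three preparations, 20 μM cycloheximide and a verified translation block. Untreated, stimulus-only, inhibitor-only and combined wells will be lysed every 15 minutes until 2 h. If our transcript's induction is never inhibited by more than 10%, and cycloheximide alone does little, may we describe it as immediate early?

You would be arguing from a missing difference in a changing response, which can mislead when groups separate and then rejoin. For that to go unnoticed, there must be a substantial period without observations.

A lone 2 h harvest provides one. A transcript can lose 20–80% of its induction at 1 h and recover, probably because cycloheximide stimulates stress kinases and prevents repressor synthesis. Your collections cover that whole period, so suppression followed by recovery would be visible in the curves.

You may therefore use the ordinary interpretation, with no additional samples. Calculate inhibition at each time when the stimulus significantly induces the transcript. Resistance at 2 h would be insufficient by itself, but inhibition below 20% from the first rise onward meets the working definition of immediate early.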